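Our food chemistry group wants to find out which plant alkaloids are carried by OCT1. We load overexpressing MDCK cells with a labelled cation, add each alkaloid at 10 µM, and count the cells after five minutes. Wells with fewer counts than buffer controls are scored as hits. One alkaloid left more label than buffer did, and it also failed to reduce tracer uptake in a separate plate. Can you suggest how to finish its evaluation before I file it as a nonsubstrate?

Keep it as a candidate. Your scoring assumes that substrates accelerate release, but an OCT1 substrate can inhibit efflux, roughly doubling retention within two minutes even well below its uptake Km. Failure to inhibit uptake does not exclude this.

1. Measure release directly, as your first priority. Load for 60 minutes, wash twice, and add buffer with or without alkaloid. Collect cells at zero, 15 and 30 seconds and at 2, 5 and 10 minutes. Include empty-vector cells to establish transporter dependence.

2. Divide treated counts by buffer counts at each time. Simple exponential loss gives ln(ratio) = (k_buffer − k_treated) × t. An early jump followed by a plateau needs another model.

3. Measure the alkaloid itself in both cell lines. Greater uptake with OCT1 is the evidence you need to call it a substrate. Check your other negatives this way too.

4. Estimate internal exposure from its uptake kinetics. Multiply Vmax × S/(Km + S) by time and divide by cell water volume. This upper estimate can far exceed the bath concentration, which is why low outside occupancy offers little reassurance.

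5. Repeat the uptake assay with 2 µM tracer and 20 µM alkaloid, then swap their roles, because interactions can be asymmetric. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)].

6. Preserve values outside 0 to 100%. Reproducibly negative values mean enhanced accumulation, while values above 100% may reflect stimulated efflux. Confirm enhancement by varying both compounds from about 0.3 to 50 µM.

The twofold figure rests on a single pair in overexpressing cells, and blockade from inside remains a hypothesis. Your other alkaloids may speed release or do nothing, and effects should shrink with low expression or substantial passive diffusion.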